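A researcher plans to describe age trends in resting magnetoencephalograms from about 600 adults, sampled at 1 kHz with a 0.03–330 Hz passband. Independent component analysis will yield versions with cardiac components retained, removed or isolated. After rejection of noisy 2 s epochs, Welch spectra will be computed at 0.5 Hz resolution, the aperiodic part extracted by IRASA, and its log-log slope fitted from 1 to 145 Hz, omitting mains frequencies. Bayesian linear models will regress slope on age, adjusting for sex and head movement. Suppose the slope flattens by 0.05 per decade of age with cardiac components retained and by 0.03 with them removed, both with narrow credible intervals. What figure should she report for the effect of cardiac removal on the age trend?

IRASA resamples a signal by pairs of reciprocal factors. This shifts oscillatory peaks to different frequencies while preserving the shape of a power law, so taking the geometric mean of each pair of spectra, and then the median across pairs, recovers the aperiodic part. Resampling also draws on frequencies beyond the fitted range. With usual factors up to about 2, a 1–145 Hz fit uses roughly 0.5–290 Hz, which lies inside this recording's passband and below its 500 Hz Nyquist limit.

Could the result be a product of choosing IRASA? Another algorithm might give somewhat different absolute slopes, especially if the spectrum bends. However, she is comparing the same recordings with the same settings, so any bias common to both versions cancels. To create the difference, an error would have to depend on both age and cardiac removal. Heartbeat harmonics are the obvious candidate, but narrow peaks are what IRASA suppresses, and any broadband cardiac power that remains is part of what she wants to measure. The choice of algorithm is therefore unlikely to change the conclusion.

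She should report that **cardiac removal reduces the age-related flattening by 0.02 slope units per decade**, from 0.05 to 0.03. That is about 40% of the original trend, for IRASA slopes fitted over 1–145 Hz.

The credible interval should come from the paired data, because both estimates describe the same people. She can subtract each participant's cardiac-removed slope from their cardiac-retained slope and regress that difference on age, with the same adjustments for sex and head movement. The age coefficient, expressed per decade, gives the 0.02 and its interval directly. Alongside it, she should state that a flattening of 0.03 per decade, about 60% of the original, remains after removal.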